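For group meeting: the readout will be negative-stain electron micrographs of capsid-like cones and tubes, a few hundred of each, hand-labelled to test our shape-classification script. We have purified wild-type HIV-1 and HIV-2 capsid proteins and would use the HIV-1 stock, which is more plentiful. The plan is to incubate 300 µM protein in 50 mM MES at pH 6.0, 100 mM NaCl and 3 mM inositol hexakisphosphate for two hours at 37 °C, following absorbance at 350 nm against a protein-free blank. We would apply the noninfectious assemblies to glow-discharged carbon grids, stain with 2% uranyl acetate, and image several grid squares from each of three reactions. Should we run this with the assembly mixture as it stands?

Your script needs recognizable, separate cones and tubes, so the first question is whether this mixture should make them. HIV-1 capsid protein assembles poorly in 100 mM NaCl alone, but inositol hexakisphosphate binds the positively charged central pores of hexamers and pentamers and stabilizes both, including the pentamers needed to close a cone. You have a tenfold excess over protein, and pH 6.0, 300 µM protein and 37 °C all favour assembly. Nothing there calls for the HIV-2 stock.

Absorbance at 350 nm registers scattering, so amorphous aggregate could give the same rise as good particles. That would matter if turbidity were your result, but your micrographs will tell them apart directly.

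Could one shape be too scarce? I would expect cones to predominate, with tubes in the minority. At roughly 1,500 subunits per cone, even 10% assembly gives about ten billion particles per microlitre, so material is not limiting. If only one particle in twenty were a tube, finding 300 would mean looking through about 6,000 particles, which is manageable across several squares from three reactions. Crowding is the likelier nuisance, and you would see it on the first grid.

Could particles form but be lost in staining? Uranyl ions can precipitate with phosphate compounds, but blotting removes most of the free inositol hexakisphosphate, while the bound molecules help keep the lattice intact. Drying will flatten some particles, which would distort measured dimensions, but tapered and parallel-sided outlines should remain distinguishable. You and the script will also be judging the same images, so the test does not depend on preserving native dimensions or the proportions present in solution.

Yes, run it with the HIV-1 stock and the assembly mixture as it stands.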